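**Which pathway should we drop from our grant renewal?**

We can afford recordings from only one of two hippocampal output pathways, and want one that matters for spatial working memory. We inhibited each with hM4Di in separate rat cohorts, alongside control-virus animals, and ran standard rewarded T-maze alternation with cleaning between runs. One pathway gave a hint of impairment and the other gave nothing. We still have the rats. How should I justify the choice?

Most people would rank the two effect sizes and drop the smaller. But either could be an underestimate. Partly inhibited rats may compensate by recognizing the arm they just visited, and cleaning leaves its visual and tactile features intact. Before choosing, add a condition that makes every intramaze cue unreliable.

1. Put a rotatable, symmetrical cross maze among prominent landmarks. Turning a rigid T would move the start too.
2. Ensure rats have had about twelve standard sessions of eight trials, then give at least four drug-free sessions with rotation.
3. For the sample, close north, start from south, and force the rat east or west for food.
4. Remove the rat and turn the maze 90° or 180°, clockwise or counterclockwise. Balance angle, direction and sample side, with no value occurring more than twice running. Using only 180° would make returning to the same physical arm a winning rule.
5. Close whichever arm now points north, open both goals, and bait only the room location opposite the sample.
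6. Release from the current south arm and score by room location. Aim for a delay near 10 seconds, with identical delay and handling on standard trials.
7. Test both virus groups with ligand and vehicle on both tasks, counterbalancing drug order and ideally task order.
8. Check that groups have similar baseline accuracy and running times, and that controls stay well above 50% with rotation.
9. Test virus by drug within each task, and the three-way interaction before calling anything rotation-specific. Use Bayes factors to separate spared performance from inconclusive data.

Base the renewal on those results, and don't treat an inconclusive pathway as uninvolved. Support for rotation comes from one laboratory, and task order or difficulty could contribute to its advantage, so your counterbalanced comparison matters. Directional cues also remain available, so avoid describing any deficit as specific to landmarks.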